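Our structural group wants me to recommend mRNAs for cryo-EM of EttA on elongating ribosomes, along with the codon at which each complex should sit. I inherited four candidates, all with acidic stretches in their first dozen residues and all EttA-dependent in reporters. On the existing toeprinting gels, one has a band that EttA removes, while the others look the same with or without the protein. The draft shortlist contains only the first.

I should not discard the other three yet. These gels register only ribosomes that stay bound, and an acidic stretch may shed them, leaving nothing for EttA to clear.

The missing condition is EttA-EQ2, the ATPase-deficient mutant that binds an empty E site and stays there. For each candidate I will run buffer, 5 µM active EttA and 5 µM EQ2 on both the original template and one with the acidic residues replaced by asparagine or glutamine. Ladders, ribosome-free lanes and a thiostrepton initiation marker go alongside. I expect EQ2 to hold some ribosomes at the start, and will dilute it if none get further.

A candidate rejoins my shortlist if EQ2 reveals an internal band that is lost from its neutralised partner with EQ2. That comparison matters because the mutant is itself an inhibitor. The codon to report lies about 15–16 nucleotides upstream.

Few templates have been mapped this way, so I will confirm each assignment with reporter point mutations before we book microscope time.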